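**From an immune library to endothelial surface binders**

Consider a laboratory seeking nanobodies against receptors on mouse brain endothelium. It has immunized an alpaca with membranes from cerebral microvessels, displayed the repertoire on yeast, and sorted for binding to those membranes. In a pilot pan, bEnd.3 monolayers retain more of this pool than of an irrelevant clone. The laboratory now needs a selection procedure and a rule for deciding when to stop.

Such a pool may hold more extracellular matrix binders than receptor binders. Matrix can survive membrane fractionation, and monolayers make their own, so both classes outperform an irrelevant clone. Plastic and collagen lack most matrix antigens. The remedy is to **subtract on the target cells' own matrix in every round, starting with the first, and compare recovery on cells and matrix.**

1. About a week ahead, grow bEnd.3 cells to 90% confluence. Culture for 4–6 more days with 500 kDa dextran sulfate to encourage deposition. Recipes range from 5% to far less, so test tolerance.
2. Decellularize briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, avoiding enzymes. Rinse thoroughly and verify that matrix remains.
3. Block this plate and a normally grown, confluent cell plate for 30 minutes. Use PBS with 1% BSA at 4°C throughout panning.
4. Add induced yeast to the matrix at 0.85 × 10⁶ per cm², covering pool diversity tenfold. Rock gently for two hours.
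5. Combine unbound yeast with two washes, sample for counting, and transfer immediately to the cells. Rock for two hours and wash three times.
6. Scrape into SD-CAA, plate dilutions, and regrow the remainder. Scrape and plate the matrix-bound yeast separately, solely for counting.
7. Calculate each substrate's recovery as yeast recovered over yeast applied. Repeat until cell recovery divided by matrix recovery is well above one and cell recovery clearly surpasses the irrelevant clone's.
8. Assay single clones on both substrates, then as soluble proteins on live cells and tissue sections. Sections alone can mislead because basement membrane binders also outline vessels.

The evidence is narrow and does not separate subtraction from positive selection or establish its advantage over collagen. The reasoning should apply to nanobodies because the problem originates in the antigen preparation, and a parallel unsubtracted selection can test the benefit. Omit subtraction if matrix binding is already at background or matrix binders are the goal.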